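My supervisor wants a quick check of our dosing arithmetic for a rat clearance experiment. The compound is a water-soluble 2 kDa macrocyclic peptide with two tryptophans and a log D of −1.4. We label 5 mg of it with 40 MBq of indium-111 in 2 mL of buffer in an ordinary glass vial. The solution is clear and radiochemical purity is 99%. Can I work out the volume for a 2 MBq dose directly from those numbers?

**Best answer:** Most people would divide activity by volume and draw up the corresponding amount, and here that is right. You have 20 MBq/mL, so 2 MBq takes 0.10 mL at the reference time. Divide that volume by the decay factor if you inject later.

The calculation can fail when the entire vial contains just a few micrograms of a peptide with hydrophobic residues. Untreated glass may then hold four fifths or more of the product, however good the chromatogram looks and even when log D is negative. Those preparations benefit from silanized glass and a modest addition of unlabeled peptide.

Your vial contains 5 mg, about a thousand times that amount. The wall has limited binding capacity, and labeled molecules share it with an enormous excess of unlabeled ones. Even if it took up 10 μg, you would lose only 0.2% of the material.

Go ahead with the vial and formulation you have. As with any dosing, assay each syringe before and after injection, correct the readings to a common time, and use the difference as the administered activity.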